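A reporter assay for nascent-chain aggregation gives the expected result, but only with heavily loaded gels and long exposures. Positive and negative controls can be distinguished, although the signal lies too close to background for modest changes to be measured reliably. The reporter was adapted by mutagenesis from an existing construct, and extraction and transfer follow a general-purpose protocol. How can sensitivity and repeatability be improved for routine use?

I'd look at the reporter first. A construct adapted by mutagenesis keeps its parent's codons, promoter and tag, and the substitutions may have reduced its folding or antibody recognition. Because aggregation depends on concentration, better expression can help disproportionately.

Start by blotting whole-cell extracts of the parent, your reporter and, ideally, their no-stall versions, alongside the clearing pellet. Stain the gel after transfer. A weak no-stall signal implicates the construct, a strong pellet signal implicates extraction, and large proteins left in the gel implicate transfer.

1. If expression is weak, have the reporter resynthesised with host-optimised codons, leaving the stall sequence untouched. Add a tandem tag such as 3xHA upstream of the stall, which also suits lysine-free designs, and use a strong promoter. In yeast, an integrated copy varies less than a 2-micron plasmid. If the mutagenesis removed lysines to evade Ltn1 in yeast, the carrier itself may be the limit, as GFP accumulates poorly without them. In that case, pilot a lysine-free Protein A ZZ domain, which stays abundant, stalled by a hammerhead ribozyme. Keep that pairing, since the stall type may also matter.
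2. If material is lost in extraction, clear at only 500 g for two minutes. Harvest at a fixed mid-log density, lyse cold with protease inhibitors, and avoid refreezing lysates. For SDS-resistant species, standardise on 2% SDS for ten minutes at room temperature.
3. If transfer is poor, use overnight wet transfer at about 30 V in the cold, with 10% methanol and 0.02 to 0.05% SDS, keeping the stacking gel attached. For agarose gels, use overnight capillary transfer.
4. If background is the limit, titrate both antibodies on spotted lysate and use a digital imager with a high-sensitivity substrate.

Should the signal remain marginal, enrich aggregates at 100,000 g for 30 to 60 minutes. For many samples, a 0.2 µm cellulose acetate filter trap is easier to quantify, although it misses small oligomers.

Before adopting the new version, confirm that the negative control stays negative and that aggregation still depends on stalling, since overexpression can cause aggregation by itself. Then run three independent cultures per condition, normalise to total reporter, and put a twofold dilution series from one aliquoted positive batch on every blot to check linearity and compare days.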